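## Longer processing can cost its own answer

Keep this in mind for memory tasks where people remember results they compute and you vary processing length to manipulate delay. Children aged 7 to 11 who solve several self-paced sums recall answers to long, multi-step sums worse than answers to short ones. This happens with positions counterbalanced and recall scored against the child's own answer, even though a sum adds nothing to its own answer's retention interval.

Treating long sums as harming only earlier answers can therefore mislead. With a fixed mix of lengths, answers followed by more long sums tend to come from short sums, so easier answers get longer delays. If the two effects add, an item-level comparison can underestimate forgetting, even within one serial position.

## What might weaken the answer

Long sums involve more steps, more time and presumably more effort, and the cost belongs to that whole package. One possible explanation is that intermediate totals compete with the final answer. Another is that an effortful sum leaves its answer weakly encoded. The advice below holds either way.

## Separating own length from later length

First compare long-sum and short-sum answers at the same position with the same later sums. The last position is simplest. A deficit there is a cost that later sums cannot explain, though with a fixed mix the earlier sums differ too. A null there doesn't clear other positions.

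Then compare delays only between answers matched on position and own length, or model position, own length and later lengths together. In fixed-mix data, a forgetting estimate that shrinks when you drop own length suggests masking.

In new designs, vary each sum's length independently of the others, and vary the number of long sums per list. Dropping own length should then barely move the forgetting estimate even if the cost is real, so measure the cost directly.

## Other tasks and whole-list scores

Don't assume that the cost carries over to adults, sentence or counting tasks, fixed pacing, or memory items unrelated to the sum.

Swapping a long and a short sum tests order effects on whole-list recall without adjustment. Putting the long sum earlier usually helps, but don't expect this when swapping the last two sums. A swap also moves the harder answer, so don't credit delay alone. Unadjusted whole-list scores remain useful for individual differences.

## When to adjust

Before estimating forgetting from individual answers, check whether your delay conditions differ in their share of long-sum answers. If they do, match or adjust for own length. If own length and position already match, compare directly.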